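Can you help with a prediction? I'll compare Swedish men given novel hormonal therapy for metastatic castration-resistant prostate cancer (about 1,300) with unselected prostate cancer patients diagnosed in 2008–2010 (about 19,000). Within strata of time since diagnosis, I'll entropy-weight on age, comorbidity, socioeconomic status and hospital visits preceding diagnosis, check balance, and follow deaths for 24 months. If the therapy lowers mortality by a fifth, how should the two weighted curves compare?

I'll start with how a man reaches each curve. To enter the treated group, he must have developed metastases, progressed despite castration and then received the drug. To enter the comparison group, he need only have been diagnosed with prostate cancer and survived to the matching time. Most such men have localised, cured or hormonally controlled disease, and only a small minority have reached the same state as the treated men.

Next I ask what the adjustment carries forward. Stratifying by time since diagnosis aligns how long they have survived, but five years can mean remission for one man and terminal progression for another. Age, comorbidity, socioeconomic status and visits before diagnosis mostly capture general health. They can balance perfectly while current metastatic, castration-resistant disease, the very reason for treatment, is left out.

I wonder whether adding tumour grade would repair this. Its omission does matter, because the treated men will have had more aggressive tumours. But many men with high-grade tumours are not castration-resistant at a given time, so most of the gap would remain.

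Then I come to the deaths. As rough estimates, men with this advanced disease might have 50–65% mortality over two years without the therapy, against 10–20% in the weighted comparison group. Cutting the former by a fifth leaves about 40–50%. For the benefit to show, the untreated risks would have to differ by less than a factor of 1.25, and I expect severalfold.

So I predict that the treated survival curve will fall well below the comparison curve, with roughly two to four times the mortality at 24 months, making a helpful drug look harmful. To estimate the benefit, I would use comparators who also have metastatic castration-resistant disease, perhaps from before the drugs became available, starting follow-up at equivalent eligibility and balancing PSA, metastatic burden and prior treatment.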